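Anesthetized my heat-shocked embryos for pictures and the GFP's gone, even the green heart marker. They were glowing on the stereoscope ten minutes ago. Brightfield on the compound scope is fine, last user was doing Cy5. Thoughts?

The scope is most likely still set up for Cy5. Tricaine doesn't quench GFP, and losing the heart marker too within ten minutes points to the light path. Select the GFP/FITC cube and blue excitation (about 470 to 490 nm), then open the fluorescence shutter.

If it's still dark, turn off the transmitted light, hold a scrap of white paper at the sample position and check in this order:

1. If the spot is red or another wrong colour, part of the old configuration is still active. The LED, cube and filter wheels may switch separately, so load the full GFP preset and check any manual turret.
2. If there's no light, the source is off, turned down or blocked. Check the blue channel's intensity, both manual and software shutters, and any neutral density sliders. A red LED paired with a GFP cube also gives darkness. If it's a mercury lamp that was just switched off, let it cool for 20 to 30 minutes before restarting.
3. If the spot is blue, look through the eyepieces. Green embryos there mean the problem is on the camera side, so check for a Cy5 emission filter still in place, try a 100 to 500 ms exposure and autoscale the display. On a laser system, skip the paper and eyepiece checks, and confirm 488 nm excitation with detection at about 500 to 550 nm in the software.

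The quickest way to confirm that the embryos are fine is to put one back under the stereoscope. If it glows there, use its heart as your test target, starting at 5x or 10x.

While you sort it out, move the rest into fresh E3 at 28 °C. The GFP will last for many hours and may still be brightening after the heat shock, so you have time to find the last user, or to take today's pictures on the stereoscope.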